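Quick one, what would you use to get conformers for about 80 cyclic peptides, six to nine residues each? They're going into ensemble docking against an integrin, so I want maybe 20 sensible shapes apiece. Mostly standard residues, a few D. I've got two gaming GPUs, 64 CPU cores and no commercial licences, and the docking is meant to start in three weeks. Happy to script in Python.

I'd use RDKit's ETKDGv3, followed by minimisation in OpenMM with implicit water and backbone clustering. It's free, handles D-residues and should take a few days on your hardware.

Build from SMILES with explicit stereochemistry and pH 7 charges, then embed 2,000 to 5,000 conformers per peptide with macrocycle torsions and random starting coordinates, one peptide per core. Minimise with ff14SB and GBn2, since vacuum minimisation folds charged side chains onto the ring. That force field works for D-residues as it stands, while OpenFF is convenient for the nonstandard ones. Check ring closure and chirality afterwards, and discard cis amides except before proline or N-methylated residues.

Keep a generous energy window, around 10 to 15 kcal/mol, because the ranking is rough. Cluster on backbone and beta-carbon RMSD at about 0.75 to 1 Å, and take low-energy representatives of 20 distinct clusters.

Spend the first few days testing this on known ligands. Cilengitide bound to integrin αVβ3 (PDB 1L5G) is a useful control, though add a ring nearer your size. If the retained conformers miss known backbones by much more than 1 Å, add high-temperature implicit-solvent MD from several starts and recluster. CREST with GFN-FF and implicit water is another option for a few awkward cases. I'd save explicit-water enhanced sampling for the best five or ten hits, when solution populations become worth the cost.

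When docking, hold each ring rigid and leave the side chains flexible. Keep the receptor's metal ions, and for RGD-like ligands, restrain or filter for carboxylate coordination to the MIDAS metal, which ordinary scoring functions handle poorly.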